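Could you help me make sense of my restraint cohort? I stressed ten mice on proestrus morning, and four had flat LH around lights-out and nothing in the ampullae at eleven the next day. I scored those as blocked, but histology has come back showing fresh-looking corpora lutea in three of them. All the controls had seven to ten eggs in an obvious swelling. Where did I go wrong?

Probably in scoring them as blocked after opening only the ampullae. My best bet is that those three ovulated early and their eggs had moved further down the oviduct. This appears to happen in some stressed mice, though the trigger is unknown and may not be an early surge. A few hours' delay should usually still leave ampullary eggs at eleven.

Have someone examine serial sections blind alongside controls, including any saved oviduct. Rupture points support ovulation, though missed eggs or misstaged proestrus would also fit. Trapped oocytes indicate luteinized unruptured follicles. The corpora lutea could also be last cycle's, which are easily mistaken for new ones, especially if large preovulatory follicles remain. In that case your original score stands for that morning.

For now, report all four as having no detected surge or ampullary eggs, with ovulation unresolved. Next time, tease open the whole oviduct and record egg position as well as number. To check timing, extend LH sampling earlier and later, and collect extra groups on proestrus evening and a day later than usual.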